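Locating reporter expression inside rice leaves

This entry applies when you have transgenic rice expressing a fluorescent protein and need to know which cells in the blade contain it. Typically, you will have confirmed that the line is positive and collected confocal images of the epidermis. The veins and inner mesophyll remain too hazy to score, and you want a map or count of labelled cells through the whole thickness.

Most people would first give cut segments a short fixation and drop them into ClearSee. The tissue turns transparent, but the reporter may fade, and positive cells then get scored as negative.

1. Identify the exact protein, because this decides the preparation and colour is no guide. Allow 1.5 hours of fixation for tdTomato, mKOκ or mTurquoise2. Give mClover3 both scraping and three hours. Replace mNeonGreen or image it live, because scraping and overnight fixation each fail to preserve it adequately.
2. Run the steps below on a known positive leaf first, since these timings have only qualitative support. Include wild type to show background.
3. For mClover3, scrape the adaxial side with two or three razor strokes, keeping it moist. The surface is suspected of hindering fixative entry. Check that your target cells remain intact.
4. Cut 5 mm segments straight into 4% formaldehyde, made fresh from paraformaldehyde, plus 0.1% Silwet L-77. The surfactant aids wetting, and speed limits wound responses.
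5. Maintain vacuum at room temperature for the entire fixation, cycling it five times to begin with and once every 15 minutes thereafter. Go by the clock, because sunken pieces may still be underfixed.
6. Rinse in two changes of PBS, one minute each, to remove excess fixative.
7. Agitate gently at room temperature in ClearSee, containing 25% urea, 15% sodium deoxycholate and 10% xylitol (all w/v). Refresh it every one to three days. Young leaves take four days, while older ones clear slowly and may take four weeks.
8. For a live reference, or for mNeonGreen, mount roughly 4 cm of freshly scraped blade in PBS with the scraped face towards the objective. You need this reference because wild type cannot expose reporter loss.
9. Compare live, newly fixed and cleared pieces of one leaf at the same depth and settings. If shallow cells have dimmed, revisit steps 3 to 5 before counting.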